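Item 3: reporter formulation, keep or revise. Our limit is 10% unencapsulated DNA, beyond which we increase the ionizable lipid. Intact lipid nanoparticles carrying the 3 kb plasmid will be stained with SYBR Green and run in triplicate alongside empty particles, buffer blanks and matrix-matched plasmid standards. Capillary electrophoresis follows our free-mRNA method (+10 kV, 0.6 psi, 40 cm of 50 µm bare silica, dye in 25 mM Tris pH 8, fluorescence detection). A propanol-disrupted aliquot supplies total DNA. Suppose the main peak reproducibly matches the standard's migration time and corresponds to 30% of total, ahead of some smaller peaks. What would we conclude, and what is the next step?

Thirty percent is three times the limit, but it justifies more ionizable lipid only if that peak represents DNA outside the particles. The evidence for its identity is a migration time.

Could something else produce it? Empty particles and buffer blanks cover lipid and dye background, matrix-matched standards address calibration, and triplicates establish precision. None shows how a particle containing plasmid behaves. SYBR Green can cross lipid barriers, so fluorescence does not establish that DNA is exposed.

Would loaded particles necessarily migrate elsewhere? Nearly neutral ones should travel with the bulk flow, ahead of free DNA. But a bulky plasmid may be partly exposed or alter the surface charge, and with pressure and electroosmosis carrying everything toward the detector, distinct species can arrive close together. Empty particles need not have the same mobility. Particles might also release DNA on meeting dilute pH 8 buffer or the silica wall. Direct electroporation seems unlikely, since 250 V/cm gives only a few millivolts across a particle.

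The smaller, later peaks do not settle this. They could be plasmid forms or complexes, or they could include the true free DNA. Success with mRNA does not establish the assignment for this cargo, and repeating the run would reproduce any artifact. The 30% may be real, but encapsulated DNA could also be inflating it.

What would distinguish these readings? A nuclease applied before injection should destroy exposed DNA while sparing enclosed DNA. Treat intact particles with DNase, alongside a mock treatment and a plasmid-spiked aliquot to show that digestion works. Stop with EDTA, then measure each intact and after propanol disruption.

If the peak disappears and total DNA falls correspondingly, the formulation fails and the ionizable lipid should increase. If the peak survives while the spike is digested, it represents protected DNA, and the formulation stays provided the digestible share of total is 10% or less. Any larger share means revising. Hold the formulation unchanged until that digest is read.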